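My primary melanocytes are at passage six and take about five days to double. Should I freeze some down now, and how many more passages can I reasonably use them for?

Freeze some now. As a rough guide, expect another three to five useful passages from neonatal melanocytes, or one to three from adult cells, at 1:3 splits. A five-day doubling time is reasonable, particularly for adult cells, provided it hasn't been lengthening.

1. Harvest at 70 to 80% confluence with brief, dilute trypsin. Use a trypsin neutraliser, since melanocyte media contain little or no serum.
2. Spin at about 200 g for five minutes and resuspend at 0.5 to 1 million cells per ml in cold medium with 10% DMSO and 10 to 20% serum. A commercial serum-free freezing medium is better if you need to avoid serum.
3. Cool 1 ml vials in a controlled-rate container at minus 80 °C overnight, then move them to liquid nitrogen.
4. Keep one flask going until a test vial has recovered well. Seed at about 10,000 cells per square centimetre and change the medium the next day.

Retire the culture when doubling slows markedly, the cells become large and flat, or pigmentation shifts noticeably. Compare conditions within a passage or two of each other. Thawed cells will have only the same remaining lifespan, so if the project needs many months of experiments, bank most of these and get an earlier-passage vial too.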